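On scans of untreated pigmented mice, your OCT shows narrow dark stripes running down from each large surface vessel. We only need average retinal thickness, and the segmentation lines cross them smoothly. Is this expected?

Yes, these are normal vessel shadows. Blood in the large surface vessels scatters and absorbs the OCT beam, so the tissue directly beneath looks darker.

Since the segmentation lines cross them smoothly, you can use the average thickness as it is, without masking or rescanning. Just keep the same layer boundaries and measurement region relative to the optic nerve head in every mouse, as thickness varies with distance from it.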